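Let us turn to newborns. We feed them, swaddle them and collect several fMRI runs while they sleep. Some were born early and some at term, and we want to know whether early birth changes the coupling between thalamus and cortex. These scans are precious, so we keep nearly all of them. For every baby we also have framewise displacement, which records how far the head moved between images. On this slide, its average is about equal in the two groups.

Now picture one baby sucking steadily and another startling twice. Their averages can match while their images suffer differently. So describe each displacement trace by its size, skewness, maximum, balance of fast and slow fluctuations, and persistence. Average across runs, standardize, and take roughly five principal components. Compare the groups on these, and adjust connectivity for them. Then ask whether the motion features still predict the adjusted connectivity, using partial least squares with permutations. If they do, add components and repeat. Five comes from limited adult evidence, so let that test decide.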